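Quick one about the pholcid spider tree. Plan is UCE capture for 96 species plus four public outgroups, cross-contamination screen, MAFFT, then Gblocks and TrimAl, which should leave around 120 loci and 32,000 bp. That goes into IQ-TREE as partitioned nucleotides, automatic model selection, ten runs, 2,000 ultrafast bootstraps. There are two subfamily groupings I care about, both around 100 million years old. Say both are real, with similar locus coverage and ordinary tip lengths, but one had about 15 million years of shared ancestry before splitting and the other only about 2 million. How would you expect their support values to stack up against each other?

Let's draw the two stems, because support comes from the changes that accumulated along each. If we take a rough rate of 0.001 substitutions per site per million years, 32,000 sites give us about 480 changes on the 15-million-year stem and about 64 on the 2-million-year stem. The absolute numbers are uncertain, but the ratio is about seven or eight to one, and both signals then face 100 million years of overwriting.

Now we ask whether anything else differs between the groupings. Repeated substitutions or shifts in base composition could pull unrelated lineages together, and automatic selection among standard models won't fix compositional differences. But the groups have similar ages, coverage and tip lengths, and trimmed UCEs are fairly conserved. To reverse our ranking, a bias would have to cancel hundreds of changes on the long stem or selectively reinforce the short one, and nothing here points to that. Similar noise doesn't cancel out in its effect, though, because it takes a much larger share of the short stem's signal.

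We also have incomplete lineage sorting. Two million years may be short enough for some of our 120 loci to follow conflicting histories, depending on ancestral population size and generation time, whereas 15 million should give much better agreement. That again widens the gap in the expected direction.

So we expect the grouping with 15 million years of shared ancestry to have ultrafast bootstrap support at or near 100, and the 2-million-year grouping to be weaker and more sensitive to trimming and partitioning, quite possibly below the usual threshold of 95 or even not recovered. Concatenation can push a short branch to 100 too, so a tie at the ceiling is possible, in which case gene and site concordance factors should still reveal the difference. Lower support for the short stem would be entirely consistent with that group being real.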